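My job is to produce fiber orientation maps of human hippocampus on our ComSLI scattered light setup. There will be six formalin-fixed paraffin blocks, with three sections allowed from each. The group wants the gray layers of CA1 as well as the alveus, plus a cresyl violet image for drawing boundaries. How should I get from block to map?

With no label involved, whatever fills the spaces in the specimen becomes part of the measurement. Scattering needs a refractive index mismatch, so the same structure can be conspicuous in one medium and invisible in another. I can't treat the filler as mere packaging.

My filler is paraffin, and by habit I would dissolve it first. Yet it probably strengthens the contrast around fine fibers. Without it I'd still see the alveus, which is white matter, and might report that the CA1 gray layers have no preferred direction. Scanning only the stained slide would recover some of their orientations, but leave gaps.

So I'll scan in wax, the stage that shows both gray and white matter best. I'll cut at 5 µm, dry below the melting point and clean the bare glass. Then I'll illuminate at 45° through a full circle in 10° steps, with diffuser correction. Our stained-slide exposure may saturate, so I'll set a fresh one and keep it fixed. The evidence for this order is modest, so I want coherent CA1 directions recurring across adjacent sections. Only after seeing those will I dewax, stain with cresyl violet and rescan for boundaries.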